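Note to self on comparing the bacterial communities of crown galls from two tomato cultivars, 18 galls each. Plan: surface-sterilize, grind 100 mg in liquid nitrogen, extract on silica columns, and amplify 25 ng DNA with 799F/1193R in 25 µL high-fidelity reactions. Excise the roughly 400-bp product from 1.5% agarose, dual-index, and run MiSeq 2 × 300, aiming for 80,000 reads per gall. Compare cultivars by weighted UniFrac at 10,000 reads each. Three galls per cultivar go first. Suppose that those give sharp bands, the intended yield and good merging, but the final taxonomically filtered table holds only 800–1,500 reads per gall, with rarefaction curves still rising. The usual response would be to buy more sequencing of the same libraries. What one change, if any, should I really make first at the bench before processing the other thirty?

We have the intended yield and good merging, yet keep only about 1 to 2% of 80,000 reads. At that rate, reaching 10,000 would take roughly 530,000 to a million reads per gall, so we should understand the loss before paying for more.

Poor extraction or inhibition would not by itself explain good libraries disappearing during filtering. Agrobacterium might dominate a gall, but its reads are bacterial and would stay in our table. So would most reagent contaminants. Chimeras cost some reads, but rarely nearly all. The likeliest explanation is that we are sequencing tomato DNA and then discarding it.

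Shouldn't our design prevent that? We rely on 799F to discriminate against plastids and on the gel to remove the usually longer mitochondrial product. But our 25 ng is probably overwhelmingly plant DNA, quite unlike a bacterial standard, and primer mismatches can leak under such an excess, though labs report mixed results on how much host DNA gets through this workflow. Any plastid, mitochondrial or nuclear product near 400 bp would share our sharp band and merge perfectly well. A tighter cut would not remove it, and more template would leave the host proportion unchanged. Different primers might help, but could exchange one host product for another. A blocker can target the actual offender, whose sequence should already be in our pilot files. Standard V4 clamps would not do, because their targets lie outside this amplicon.

I am fairly confident of host co-amplification, though less sure which genome is responsible. Our one change should be to add a host-blocking PNA clamp to the first PCR, designed against the dominant discarded sequence. Before ordering, we should confirm that the target is tomato, identical in both cultivars and absent from our bacterial reads. We then rerun the six pilot extracts and see that they clear 10,000 bacterial reads before processing the other thirty.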